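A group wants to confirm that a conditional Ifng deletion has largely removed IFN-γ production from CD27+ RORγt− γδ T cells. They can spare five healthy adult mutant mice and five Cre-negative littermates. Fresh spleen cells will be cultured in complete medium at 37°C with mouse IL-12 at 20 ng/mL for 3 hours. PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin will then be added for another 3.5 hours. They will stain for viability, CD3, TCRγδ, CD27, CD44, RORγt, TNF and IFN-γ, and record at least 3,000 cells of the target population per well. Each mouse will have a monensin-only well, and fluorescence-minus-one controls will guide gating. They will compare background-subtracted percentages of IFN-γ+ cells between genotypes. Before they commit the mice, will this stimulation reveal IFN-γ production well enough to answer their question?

A loss of IFN-γ can only be seen if the control cells make plenty of it, so the littermates matter most to me. CD27+ RORγt− γδ T cells are already programmed for this cytokine in healthy mice. PMA and ionomycin bypass the receptor, these doses are conventional, and IL-12 pushes the cells in the same direction. Three and a half hours should be enough for cells so ready to respond.

Could the cytokine escape before it is trapped? Anything secreted during the first three hours will be lost, but IL-12 alone is a modest stimulus over that interval, and monensin arrives together with the strong one. Monensin also stresses cells by collapsing ion gradients, though this exposure is short and dead cells will be excluded. It retains TNF less well than brefeldin A does, so I would expect TNF to read somewhat low. That affects both genotypes, and TNF should still show whether the mutant cells responded. IFN-γ itself is retained well.

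Stimulation can also lower surface CD3 and TCR, which could blur the gate. Over a few hours these usually remain distinguishable, and each mouse's monensin-only well will show how far they have moved. That well lacks IL-12, so subtraction gives the response to the whole treatment. This would matter if the group wanted to isolate the contribution of IL-12, but they only need to know whether the cells can make IFN-γ.

The numbers are comfortable too. If 30% of 3,000 control cells were positive, I would have 900 events and a counting error below one percentage point. Mice will vary more than that, but five per genotype should readily separate a nearly complete loss from a normal response. Strong stimulation also makes the test more demanding, because cells that escaped deletion have every chance to reveal themselves.

I am confident that this stimulation will answer their question, although I cannot predict the exact control percentage. I would commit the mice and run it as written.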